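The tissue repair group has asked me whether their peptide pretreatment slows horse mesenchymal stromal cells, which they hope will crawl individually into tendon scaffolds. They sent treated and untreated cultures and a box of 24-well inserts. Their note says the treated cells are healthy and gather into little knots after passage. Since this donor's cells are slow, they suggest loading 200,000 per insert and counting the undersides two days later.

Those knots make me suspect that treatment increases adhesion between cells. At the suggested load, nearly every cell will land against another, and the treated ones could spend two days clinging together. I could call the peptide inhibitory when it actually speeds up lone cells.

So I need a light seeding and a short run, slow donor or not. I'll start near 20,000 per insert and keep 200,000 as the crowded comparison. These cells are large, so I'll measure them and calculate number × footprint ÷ 0.33 cm², reducing the light load if it covers much more than a tenth.

Both cultures go into a pilot at 4, 8 and 16 hours, provided that is under their doubling time. Before swabbing, I want to see mostly separate cells on both sets of light inserts. The first such time with countable migration becomes my endpoint. I'll gain numbers through complete membrane counts and more inserts.

I don't know that horse cells show this effect. Time-matched treated-to-untreated ratios will tell me. If they diverge between loads, the group gets both, with the light one answering their question.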